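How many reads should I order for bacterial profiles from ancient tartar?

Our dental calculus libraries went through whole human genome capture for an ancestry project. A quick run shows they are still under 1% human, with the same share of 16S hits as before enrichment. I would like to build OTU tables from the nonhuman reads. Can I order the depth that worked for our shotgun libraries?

Best answer: Order about double. Capture can roughly halve the fraction of 16S hits that get assigned to OTUs, even when both of your checks look fine and the human fragments get longer. Forecast usable reads as captured 16S hits × shotgun assignment rate × 0.5. That factor rests on limited evidence, so run a few libraries' pre-capture and post-capture reads through identical OTU picking and substitute your own ratio of assignment rates. The reads that do get assigned should give phylum proportions similar to those from shotgun sequencing.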